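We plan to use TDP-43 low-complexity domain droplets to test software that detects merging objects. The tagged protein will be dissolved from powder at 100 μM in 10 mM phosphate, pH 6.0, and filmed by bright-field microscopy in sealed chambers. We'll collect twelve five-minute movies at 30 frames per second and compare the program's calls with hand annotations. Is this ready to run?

Evaporation is the standard concern in droplet movies, but your sealed chambers take care of that.

What concerns me is relying on a large amount of a self-associating substance to supply plenty of events. Packing such material together can reduce the very activity you want. Cell biologists encounter this when they repeat a fragment of a fluorescent protein to brighten a label and gain almost nothing, probably because the repeats adhere to one another.

In your case, the extra material is protein and the hoped-for gain is mergers. Under your conditions, this domain forms droplets smaller than 1 μm that can touch for minutes without fusing, though nobody has established why. Your movies would contain almost no true positives, so you couldn't measure the program's sensitivity. Annotators might also label barely resolved, stuck pairs as mergers.

Please lower the concentration to about 40 μM, where you can expect fusing droplets of 2–4 μm. Less protein gives larger droplets here, and the window is narrow, with only occasional fusion at 20 μM. Those values rest on one construct, so preview 20, 40 and 80 μM at the same final pH and age. Don't choose by cloudiness, since a very turbid sample may not fuse and a heavily overloaded one can look as faint as a dilute one. Record your twelve movies wherever the largest share of contacts ends in a single round droplet.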